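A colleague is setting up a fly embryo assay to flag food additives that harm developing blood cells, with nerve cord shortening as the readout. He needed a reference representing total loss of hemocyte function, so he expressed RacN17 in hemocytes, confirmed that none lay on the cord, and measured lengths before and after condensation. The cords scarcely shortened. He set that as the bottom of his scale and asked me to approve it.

This reference is too severe. His hemocytes remain in the head, piling up collagen IV, and such embryos develop herniated guts and misshapen cords and shorten less than hemocyte-free ones. An additive that destroyed every hemocyte could therefore score as only partly harmful.

He should substitute a serpent mutant that makes no hemocytes, verify their absence throughout the embryo at stages 13–14 and later, and score damaged embryos separately. Taking S as length lost divided by initial length, the proper benchmark is 1 − S(mutant)/S(control), measured against siblings of equal age.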